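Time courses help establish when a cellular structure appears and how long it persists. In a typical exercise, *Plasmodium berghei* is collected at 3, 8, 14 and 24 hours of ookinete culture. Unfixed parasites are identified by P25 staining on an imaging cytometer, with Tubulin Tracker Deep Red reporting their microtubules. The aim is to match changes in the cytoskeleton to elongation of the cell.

Access to the probe changes during this series. Early cells label readily, whereas intact mature ookinetes scarcely label at all, so an untreated time course can suggest disassembly just as the array is completed.

The remedy is partial permeabilization. After separating clumps with a 26-gauge needle, incubate the final sample for 2 minutes in 250 µg/mL lysophosphatidylcholine and wash it. Only then apply the probe (1:2000) with Cy3 anti-P25 for 45 minutes at room temperature. These steps use PBS enriched with glucose and HEPES (2 mM each), sodium bicarbonate (0.4 mM) and BSA (0.01%).

Stain the 3-hour sample directly. Since the barrier's onset is unknown, run the 8- and 14-hour samples both ways. Do the same at 24 hours to confirm the benefit locally, as support is thin and not every laboratory sees it.

Define stages by P25 and morphology, then describe the progression from focus to peripheral array. Some treated cells will remain dark, so state the percentage stained at each time. An intensity curve cannot establish how much polymer has formed.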